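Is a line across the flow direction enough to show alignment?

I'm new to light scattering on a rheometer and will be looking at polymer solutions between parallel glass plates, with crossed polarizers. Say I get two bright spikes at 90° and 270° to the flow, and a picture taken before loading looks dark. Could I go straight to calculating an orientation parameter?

**Best answer:** You need more than that one dark picture. The fixture and optics can give the same pair of spikes with no solution present, crossed polarizers included. Turning the lower plate can switch them on and off, so you may simply have photographed a quiet position. An orientation parameter would count those spikes as alignment.

Empty the cell and take pictures all the way around one turn of the lower plate, and the upper one if it moves. Keep the beam location, polarizers, exposure and gain as they will be for your solutions.

If spikes turn up, could it just be dust? My guess is that it sometimes is, which makes cleaning a sensible first try. You can also look for a clear plate position. Afterwards, redo the rotation and one sample.

For leftovers, you can mask the sectors affected in the blanks. Use one mask and one scattering-vector range throughout, and name the angles, since their real signal is lost too.

Count your spikes as alignment once the blanks are all clean and the spikes reliably follow shear after cleaning and reloading.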